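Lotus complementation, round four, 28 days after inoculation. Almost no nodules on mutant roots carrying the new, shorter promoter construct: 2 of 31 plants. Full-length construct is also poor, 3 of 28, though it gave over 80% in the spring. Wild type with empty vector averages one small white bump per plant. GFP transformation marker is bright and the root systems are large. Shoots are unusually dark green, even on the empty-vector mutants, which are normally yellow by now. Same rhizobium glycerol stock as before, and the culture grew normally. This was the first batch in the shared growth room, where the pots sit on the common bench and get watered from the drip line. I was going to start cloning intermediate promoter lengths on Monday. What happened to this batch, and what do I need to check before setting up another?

Most likely the drip line carries fertiliser, and nitrogen suppressed nodulation. Dark green mutants that should be starving, together with barely nodulated wild type, point strongly to that. This batch says nothing about the shorter promoter, so hold off on Monday's cloning.

1. Ask what goes through the line, and test the dripper water and pot runoff with nitrate strips. A few millimolar can inhibit nodulation, and ordinary feeds often contain 10 mM or more. Ask about ammonium too, which the strips miss.
2. If the line is clean, check whether the substrate changed or contains slow-release fertiliser.
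3. If neither has nitrogen, check bench temperature, aiming for about 22 °C, and test a freshly streaked inoculum on wild type. Neither problem would explain the green shoots, though.

For the next round, use washed, unfertilised substrate in your own trays, off the drip line and labelled so nobody feeds them. Water by hand with B&D medium containing no more than 0.5 mM nitrate. Include wild type and the full-length construct again, and expect young nodules on wild type by 10 to 14 days.

You may also be able to salvage these plants, since their transgenic roots are good. Wash the roots, repot into nitrogen-free substrate, reinoculate and score three to four weeks later, treating the result as preliminary.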